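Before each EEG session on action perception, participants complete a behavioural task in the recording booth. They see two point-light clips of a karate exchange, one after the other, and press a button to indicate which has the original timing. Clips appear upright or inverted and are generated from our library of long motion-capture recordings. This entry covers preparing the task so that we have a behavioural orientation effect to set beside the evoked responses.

1. Remove the head and select three limbs at random, with three joints each, for intact and scrambled figures alike. This allows an exactly matched control.
2. Choose a segment of duration S, about 1.5 seconds, independently of the target, so that participants cannot simply compare identical moves. Leave spare recording at both ends for the shifts.
3. Set the strength k = (W − S)/S, where W is the window containing all shifted segments. Draw three offsets uniformly between −kS/2 and +kS/2.
4. Give the three joints of each limb different offsets, reusing the same three values in a new random order for every limb. This is the decisive step. Moving limbs as units looks more configural but leaves upright and inverted thresholds about equal, probably because both clips still look human.
5. Plot each joint where it was recorded at time t plus its offset, which preserves its own natural motion.
6. Display half the trajectories at a time and reassign dots asynchronously after about 120 milliseconds, to discourage following single dots.
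7. Run separate staircases on k for the two orientations. Invert both clips on inverted trials so that orientation cannot reveal the answer.
8. Fit 75 percent correct thresholds and divide inverted by upright for each participant. Expect about two.
9. Add a control in which each whole limb takes one of the three offsets. Expect a ratio near one and an inverted threshold similar to the main task's. If the schemes still differ when inverted, look for low-level cues or unmatched scrambling.
10. Keep durations equal, and do not shorten clips to suit EEG epochs. Whole-limb discrimination needs more than twice the viewing time.
11. Pilot both schemes before switching to solo figures, walking or permanently visible dots, because the contrast has not been established there.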